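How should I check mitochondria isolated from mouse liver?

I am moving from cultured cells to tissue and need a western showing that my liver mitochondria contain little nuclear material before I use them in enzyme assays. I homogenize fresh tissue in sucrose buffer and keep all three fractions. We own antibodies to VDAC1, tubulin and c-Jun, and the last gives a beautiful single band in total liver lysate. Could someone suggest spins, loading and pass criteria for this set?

Get a histone H3 antibody and use it as your nuclear marker in place of c-Jun. That choice matters more than any centrifuge setting. In some human cells, including the liver cancer line HepG2, c-Jun and Jun-D also live in mitochondria and show up in fractions with no detectable H3. Whether mouse liver behaves this way is uncertain, but a c-Jun band would leave you unable to tell resident protein from stray nuclei. Your single band in lysate tells you nothing about where the protein sits.

Here is a workflow, although the spins may need tuning for tissue.

1. Homogenize gently on ice and spin at about 720 × g for 7 minutes. Save the nuclear pellet.
2. Collect just the upper 70% of the supernatant and spin it at 10,000 × g for 12 minutes. Save the mitochondrial pellet and the cytosolic supernatant.
3. Load the same amount of each, around 15–20 µg. H3 is small, running near 17 kDa, so stop before the dye front leaves the gel and preferably use a 0.2 µm membrane.
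4. Probe for H3, VDAC1 and tubulin. Look for a strong nuclear H3 band first, since an empty mitochondrial lane means nothing without it.
5. Pass the mitochondria if VDAC1 is enriched, tubulin is faint and a long exposure reveals no more than a trace of H3. If H3 is obvious, repeat the slow spin or ease off the homogenization.

Don't borrow CREB, STAT3, RelA, MEF2D, estrogen receptor beta or the glucocorticoid receptor as a shortcut, as all have been reported in mitochondria. Any alternative needs checking beside H3 in your own liver fractions.

Liver is also rich in endoplasmic reticulum and peroxisomes, which this panel does not assess. Add markers for them if they could contribute to your enzyme activities.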